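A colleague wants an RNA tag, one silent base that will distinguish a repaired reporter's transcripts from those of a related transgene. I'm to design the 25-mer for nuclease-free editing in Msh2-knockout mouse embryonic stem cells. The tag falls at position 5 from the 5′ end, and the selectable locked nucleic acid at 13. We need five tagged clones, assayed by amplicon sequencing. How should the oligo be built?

An extra mismatch would normally raise fears of repair erasing both edits, but the Msh2 knockout disables that pathway.

The awkward feature is a payload lying well outside the small core needed to pass selection. If a donor is pared down before use, the core can succeed alone and nothing announces the loss.

As few as eight nucleotides of these oligos reach the genome, and the 5′ portion is probably cut away by an endonuclease. With an ordinary backbone, about nine resistant clones in ten would lack the tag. Used unchecked, they would suggest that the repaired reporter is barely transcribed.

Where to protect is something I have to take from experience with this system. The effective spot is the three linkages running from the tag towards the selected base, so I'll order phosphorothioates at 5–6, 6–7 and 7–8 and nowhere else. The tag itself stays ordinary DNA. End protection doesn't save it, and starting the block at position 8 saves it only about half the time. I'll pilot this beside a plain oligo and, if retention is near the expected 90%, sequence genomic DNA from ten colonies before handing over five.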